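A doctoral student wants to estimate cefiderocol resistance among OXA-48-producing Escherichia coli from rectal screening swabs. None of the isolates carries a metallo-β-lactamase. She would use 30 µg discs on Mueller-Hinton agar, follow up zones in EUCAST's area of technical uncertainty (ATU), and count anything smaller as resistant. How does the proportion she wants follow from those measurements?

Counting small zones directly could overstate resistance. Among N isolates, let B fall below the ATU, and let U be the ATU isolates confirmed resistant. If a fraction r of B is resistant by broth microdilution, then:

Resistant proportion = (U + rB) / N.

Her plan sets r to one, so any excess equals (1 − r)B/N. In NDM- and VIM-producing Enterobacterales, r can be as low as about a quarter against commercial microdilution. Whether anything similar happens without a metallo-β-lactamase is unknown, so she should measure it.

She should test 20–30 isolates with zones below the ATU, or all of them if there are fewer, by microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth. Minimum inhibitory concentrations (MICs) above 2 mg/L count as resistant, subject to current EUCAST breakpoints.

If nearly all are resistant, she should validate on more isolates before trusting small zones. If several are susceptible, she should send a few for reference MICs, and switch to reference microdilution if those contradict her kit. Meanwhile, she should confirm every resistant or ATU zone and count resistance from the MICs.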